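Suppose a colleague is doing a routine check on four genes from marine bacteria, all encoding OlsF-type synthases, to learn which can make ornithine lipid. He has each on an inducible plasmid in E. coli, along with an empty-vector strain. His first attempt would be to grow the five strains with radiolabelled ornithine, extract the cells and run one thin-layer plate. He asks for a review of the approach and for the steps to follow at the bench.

The usual approach is to express each gene and inspect the host's lipids, and its flaw is that a host may not supply what an enzyme needs. This matters for GH3-like enzymes that use free fatty acids. One of them, OlsH, can give nothing detectable in living E. coli yet is clearly active in supplemented lysate, although the cellular negative is thinly documented and its cause is unsettled. A candidate of that kind should be assayed in lysate, with both palmitate and the expected hydroxy acid, before rejection.

All four of these genes encode OlsF-type synthases, for which screening in living E. coli is appropriate. His design suits his enzymes, and he can carry it out as follows.

1. Grow all five strains in the same medium, with the appropriate antibiotic, and induce them at a similar density.
2. Add the same amount of [¹⁴C]ornithine to each culture and allow the same labelling time. Grow unlabelled cultures in parallel for identification.
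3. Harvest equal amounts of cells, and save a little of each unlabelled culture to check soluble expression on a protein gel.
4. Extract the pellets by the Bligh–Dyer method, collect the lower organic phase and dry it.
5. Redissolve the lipids in equal small volumes of chloroform and methanol. Spot them side by side, with an ornithine lipid reference if one is available, and develop the plate.
6. Image the radioactivity and look for spots missing from the empty-vector lane. That comparison matters most, since the host can pass label into its own lipids.
7. Identify each new product by LC-MS of the unlabelled extract. For any blank strain, check the protein gel before judging the gene.

He should go ahead in living cells and score as positive each gene that yields identified ornithine lipid absent from the control.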